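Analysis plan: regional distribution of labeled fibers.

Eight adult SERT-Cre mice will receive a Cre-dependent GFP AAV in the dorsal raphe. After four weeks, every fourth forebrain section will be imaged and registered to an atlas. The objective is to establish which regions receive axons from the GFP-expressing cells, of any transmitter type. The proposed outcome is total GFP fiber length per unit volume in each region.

Labeled fibers arise when neurons expressing the vector fill their axons with GFP. Some expression can occur without Cre, so calling a projection serotonergic requires showing SERT or serotonin in the labeled axons of that field.

Our objective, however, covers all GFP-expressing cells regardless of transmitter. A fiber belongs in the measurement whether it comes from a serotonin neuron or from a cell labeled through leak. We will therefore measure every GFP fiber, without a marker co-stain, and report regional densities as projections of the labeled population.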